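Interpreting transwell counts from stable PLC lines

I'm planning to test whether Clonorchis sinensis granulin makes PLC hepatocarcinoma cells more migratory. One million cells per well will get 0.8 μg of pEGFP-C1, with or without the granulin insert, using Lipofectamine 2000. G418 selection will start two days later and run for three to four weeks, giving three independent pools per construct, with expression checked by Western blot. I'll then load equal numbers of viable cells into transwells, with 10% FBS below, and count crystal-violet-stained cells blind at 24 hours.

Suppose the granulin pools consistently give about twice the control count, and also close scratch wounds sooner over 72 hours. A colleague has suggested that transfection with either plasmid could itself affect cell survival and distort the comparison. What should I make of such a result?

Let's follow the cells from transfection to the stained membrane. Lipofection will kill some, as your colleague says, but both arms receive it, and three to four weeks pass before we load equal viable numbers. To explain the result, acute toxicity would have to persist and remove half the controls during the assay, which is implausible. Chance selection of unusually motile survivors is also unlikely to repeat across three independent pools.

Next, our cells can divide as well as cross, and granulins can promote growth. To double the count through division alone, the granulin cells would need one whole extra doubling in 24 hours. PLC cells ordinarily take roughly a day and a half to two days to double, so even a 50% faster growth rate would add only about 20–25%. Over 72 hours, growth matters more, making the scratch result weaker evidence. A parallel 24-hour cell count would size that contribution.

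Finally, we follow the protein. In pEGFP-C1, GFP sits ahead of the insert and could stop a signal peptide from working. That wouldn't undo the difference in counts, but we would need to examine conditioned medium before attributing it to secreted granulin.

We should therefore read this result as good evidence that the granulin construct makes PLC cells more migratory under these conditions. The roughly twofold transwell increase carries the conclusion, with perhaps a modest contribution from growth, and the scratch assay supports it. Transfection toxicity is not a credible explanation.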